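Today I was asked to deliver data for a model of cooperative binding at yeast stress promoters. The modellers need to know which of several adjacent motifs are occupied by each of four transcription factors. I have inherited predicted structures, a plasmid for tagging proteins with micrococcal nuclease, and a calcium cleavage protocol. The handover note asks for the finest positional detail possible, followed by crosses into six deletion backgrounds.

My first impulse is to delete the triple FLAG and cloning residues to pull the enzyme closer. But closer to what? They connect it to a terminus, which could be far from DNA. On a floppy tail I would gain little, and behind a folded domain I could lose all cutting. The modellers would mistake that for absent binding.

So I will leave all 33 or so linker residues in place and inspect both ends of each structure. Swapping ends is my option for changing a pattern. Support for this comes from only a few factors, so I can try short versions, but only in parallel.

The crosses wait until I see calcium-dependent digestion. Abundant factors should smear DNA around 2.5 minutes, ahead of free nuclear enzyme.

Then I will sample 10–60 seconds, pick the cleanest signal at known sites, scale end counts by genome size over mapped fragments, and subtract the scaled free enzyme track. Oriented averages of strong, isolated motifs, backed by single-motif mutations, will tell me which peaks belong together.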